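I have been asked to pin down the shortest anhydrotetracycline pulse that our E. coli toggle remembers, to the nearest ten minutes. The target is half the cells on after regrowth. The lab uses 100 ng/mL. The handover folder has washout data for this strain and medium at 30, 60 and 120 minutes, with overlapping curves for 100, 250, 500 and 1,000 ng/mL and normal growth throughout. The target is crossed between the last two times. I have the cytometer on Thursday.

Will a time course at one concentration be enough? It would mislead me if our dose had only been chosen because it works under continuous induction. Stronger pulses might then switch cells much sooner, and I would be blaming the circuit for a delay caused by the recipe.

But the folder covers a tenfold range, using actual pulses in the same strain and medium, and the curves coincide. Switching speed has already plateaued at 100 ng/mL. Another concentration series would buy me nothing, so I will spend the samples on timing.

I will use 100 ng/mL and withdraw aliquots every ten minutes from 60 to 120 minutes, in replicate cultures. Each gets two washes and several doublings in plain medium. Untreated cells will set my gate, and I will pulse the construct without the feedback repressor alongside to make sure it ends up dark. My answer will be the earliest exposure that leaves at least half the cells on, written down with the dose, the actual fraction and the hours since washing.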